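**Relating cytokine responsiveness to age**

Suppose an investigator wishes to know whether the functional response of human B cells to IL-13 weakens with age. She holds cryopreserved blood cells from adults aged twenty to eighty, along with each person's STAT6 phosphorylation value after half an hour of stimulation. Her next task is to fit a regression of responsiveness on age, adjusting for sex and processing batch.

The choice of outcome variable matters more here than the covariates. Early phosphorylation can overstate function because individuals express different amounts of a truncated IL-13Rα1 chain. This isoform still activates STAT6 at the outset, but restrains the responses that normally follow. People with equal pSTAT6 may thus respond very differently, and the regression could miss or misstate a relationship with age.

The outcome should instead be measured downstream. B cells are isolated by negative selection and cultured in parallel with and without IL-13, initially at 20 ng/mL. After roughly 24 hours, live CD19-positive cells are scored as follows:

Response = % CD23-positive in treated culture − % CD23-positive in untreated culture.

Freshly isolated cells make an unsuitable baseline, since their CD23 is variable and declines rapidly in culture. If a pilot shows nearly all cells turning positive, the dose should be reduced.

This response is then regressed on age, with pSTAT6 analyzed as a secondary outcome. Because the supporting donor data are modest, agreement between the measures should be examined directly. Conclusions should not be extended to IgE secretion or allergy.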